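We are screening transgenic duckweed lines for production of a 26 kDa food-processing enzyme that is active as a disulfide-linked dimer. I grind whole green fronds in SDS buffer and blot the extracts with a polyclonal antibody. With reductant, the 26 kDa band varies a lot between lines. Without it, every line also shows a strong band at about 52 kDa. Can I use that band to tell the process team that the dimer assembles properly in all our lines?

Not yet, because your predicted dimer sits on top of the Rubisco large subunit (RbcL). Green fronds are full of this 50–55 kDa protein, and leaving out reductant can increase nonspecific antibody signal on it. Background can thus disappear on reduction just as a dimer would. A strong band in every line, despite varied expression, adds to the suspicion.

The most useful control is untransformed duckweed, loaded equally and run without reductant. If it shows the band, you cannot score that signal as your product. Overlay the blot on a total protein stain to compare the band's position and shape with RbcL. Also compare paired aliquots, since reducing a plentiful dimer should noticeably strengthen the monomer.

Real dimer could be hidden under the background. To find it, deplete Rubisco or purify the enzyme, then repeat the paired gels with untransformed material processed alongside. Rank expression using reduced lanes.

The evidence for this effect is narrow and comes from Arabidopsis, so rely on the untransformed control to learn whether your antibody does it.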